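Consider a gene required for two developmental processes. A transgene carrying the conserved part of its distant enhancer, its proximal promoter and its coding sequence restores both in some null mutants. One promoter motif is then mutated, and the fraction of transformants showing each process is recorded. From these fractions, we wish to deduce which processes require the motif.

Each fraction reflects how often expression suffices for that process. As a simple model, let the enhancer supply E, the motif supply M, and the process require T. The motif looks essential whenever E < T ≤ E + M. Trimming flanks can push E below T, creating that appearance even though the intact construct rescues. Therefore, compare short and multikilobase enhancers, and mutate the construct nearest wild type for every process. For Lotus NIN, choose about 5 kb around the cytokinin-element core over 1 kb. Other loci need their own comparison.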